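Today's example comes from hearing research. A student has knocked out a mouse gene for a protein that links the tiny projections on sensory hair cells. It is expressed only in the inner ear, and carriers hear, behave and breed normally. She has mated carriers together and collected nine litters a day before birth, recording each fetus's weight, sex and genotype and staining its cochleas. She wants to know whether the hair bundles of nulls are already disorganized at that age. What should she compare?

Compare each null with the wild types from its own litter. That choice does the most work, because hair bundles mature quickly at this age, and litters conceived a few hours apart can look different. Siblings give her the closest match in age and maternal conditions.

Before accepting it, ask whether the mutation could have affected those siblings. With a gene like Dio3, which governs hormone exposure in the uterus and placenta, it could. The entire litter may be delayed, wild types included, and you would need wild-type pairs bred at the same time to see the shift. But recall where her protein is found. It links projections inside the ear, and the carrier mothers are normal. Nothing here plausibly alters the pregnancy, so the litters she has contain the right controls.

Here is how she proceeds. First, she confirms the genotypes and checks that roughly a quarter are null. Second, she has a colleague relabel the specimens so that she works blind. Third, she images the same position along every cochlea, since the base matures ahead of the apex. Fourth, she scores a fixed number of bundles using written criteria and reduces them to one mean score per fetus. A hundred cells from one animal are still one animal.

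Fifth, she fits that score against genotype and sex, with a random effect for litter, leaving the heterozygotes as a separate group. Sixth, she plots the scores against body weight, in case an occasional runt looks disorganized merely because it is immature.

Finally, she reports the difference between nulls and their wild-type siblings with a confidence interval. She can read that as the effect of losing the gene, with no additional cross.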